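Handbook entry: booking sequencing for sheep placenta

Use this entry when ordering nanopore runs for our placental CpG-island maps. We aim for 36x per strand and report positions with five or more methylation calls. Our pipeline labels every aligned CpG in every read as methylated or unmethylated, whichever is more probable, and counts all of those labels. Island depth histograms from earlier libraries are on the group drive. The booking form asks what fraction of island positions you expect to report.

Low-confidence nanopore calls cluster at particular sites, so a confidence filter can leave well-covered island positions with fewer than five calls. Our pipeline counts every call, so the ordinary coverage calculation applies.

1. Fit a negative binomial to the stored island depths, scaled to the planned yield, because read depth alone determines whether a position is reported.
2. Calculate P(N < 5), where N is depth, because five calls is our minimum.
3. Enter one minus that probability on the form. Add no filtering allowance, because no calls are rejected.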